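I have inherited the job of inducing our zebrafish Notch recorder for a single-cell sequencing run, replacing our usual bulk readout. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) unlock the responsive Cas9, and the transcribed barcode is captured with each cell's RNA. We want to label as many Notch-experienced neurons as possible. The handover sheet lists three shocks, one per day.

Three scattered shocks will barely beat one, whatever the readout, probably because each recombines few cells. Frequent pulses could roughly quadruple editing, though deletions will grow.

I'll give 35 minutes at 37°C at 8 hours post-fertilization, then 10 µM 4-OHT overnight. At 24 hours, each embryo gets a PCR tube with 100 µl of that solution and 16 thermocycler cycles (25 minutes at 37°C, 45 at 28.5°C, lid unheated), with drug renewed after four. Evidence is limited, so I'll first check editing and survival against once-shocked siblings.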